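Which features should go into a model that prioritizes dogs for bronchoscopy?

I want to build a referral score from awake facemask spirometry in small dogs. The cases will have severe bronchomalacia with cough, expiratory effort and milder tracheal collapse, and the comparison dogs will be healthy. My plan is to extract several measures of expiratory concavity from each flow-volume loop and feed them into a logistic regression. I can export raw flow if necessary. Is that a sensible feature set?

Best answer: Export the raw flow, because concavity will give your model little to learn from. These dogs exhale quickly and then trail off in a long stretch of low flow, without scooping or flattening the loop. That tail takes about three quarters of expiration, against very little in healthy dogs, but it moves so little air that it almost vanishes on a volume axis.

Build the features this way.

1. Let each dog settle for several minutes in a quiet room, wearing a snug mask with its head neutral.
2. Record at 200 Hz through a calibrated pneumotachograph matched to its size, and keep 5–10 repeatable breaths without artifacts. If a tail looks doubtful, reseat the mask, re-zero and repeat.
3. On each flow-time trace, find where flow drops below 25% of the expiratory peak. Divide the time from there to end expiration by total expiratory time. This is the low-flow fraction.
4. Integrate flow so that volume falls from tidal volume to zero during expiration. Take the area under this volume-time curve, divide by the product of tidal volume and expiratory time, and multiply by 100.
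5. Keep the loop too, since the ratio of peak expiratory to peak inspiratory flow is raised in these dogs.

Both time-based indices clearly separate such cases from healthy dogs, with a higher fraction and a smaller area in the cases. For an initial rule, flag a fraction above 0.14 or an area of 31% or less. These cutoffs are workable but unvalidated.

The pattern is not known to be specific to bronchomalacia, so your score should prompt an examination without assigning a diagnosis. Fit the regression on low-flow fraction and volume-time area in place of concavity, and use the bronchoscopic findings as your case labels.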